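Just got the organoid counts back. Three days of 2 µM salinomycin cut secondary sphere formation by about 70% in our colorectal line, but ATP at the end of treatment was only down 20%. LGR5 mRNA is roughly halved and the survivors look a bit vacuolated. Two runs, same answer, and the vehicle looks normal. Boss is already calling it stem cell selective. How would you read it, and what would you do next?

It's a promising loss of sphere formation, but I wouldn't call it stem cell selective yet. My first suspicion is general injury that shows up on replating. Salinomycin disrupts lysosomes and mitochondria, which fits the vacuoles, and damaged cells can retain ATP yet fail after dissociation. Halved LGR5 could mean fewer stem cells or simply reduced Wnt signalling, a known salinomycin effect.

1. Start with a washout. Treat with 0.25 to 4 µM, then replate equal numbers of live single cells with 10 µM Y-27632, immediately and after three to five days of recovery. Rebound suggests reversible stress or plasticity. Count again a week later, since slow spheres can miss your size cutoff.
2. Test selectivity directly. Sort LGR5-high and LGR5-low cells, using a validated antibody or reporter, and compare death after treatment. Preferential killing of the high fraction is the evidence your boss needs. If sorting isn't feasible, combine LGR5 RNA in situ staining with a death marker.
3. Include 5-FU at a dose giving the same ATP drop. Similar sphere loss would argue against anything special.
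4. Measure ASCL2, AXIN2, KRT20 and CHOP to help separate Wnt suppression, differentiation and stress.

If the deficit persists through two drug-free passages, confirm by limiting dilution and in a second line. For now, I'd report that salinomycin reduces secondary sphere formation more than bulk ATP.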